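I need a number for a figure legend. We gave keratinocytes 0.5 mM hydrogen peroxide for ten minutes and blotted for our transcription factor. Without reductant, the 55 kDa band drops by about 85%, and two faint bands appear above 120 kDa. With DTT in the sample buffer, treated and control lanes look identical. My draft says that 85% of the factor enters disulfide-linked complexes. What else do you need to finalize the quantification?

Blots like yours arise in two ways. Oxidation can link a protein to partners, or it can leave it at monomer size in a form the antibody misses. DTT reverses both, so most of your factor could still be sitting unseen at 55 kDa. To find out, separate first and reduce afterwards on a diagonal gel.

Block cells with 100 mM N-ethylmaleimide for five minutes before lysis. Run control and treated lysates without reductant, excise the lanes, and soak them in 500 mM DTT at 65 °C for 15 minutes, adjusting DTT until recovery plateaus. Run each strip into a second gel under reducing buffer, then blot.

Measure the unsaturated monomer spot on the diagonal, D, and the summed spots at that height released from larger species, C. Your complex fraction is approximately C/(C + D).

The estimate is rough, since large complexes may enter gels poorly. Masking is inferred from just one protein, so let this gel decide for yours. Meanwhile, describe a DTT-reversible loss of monomer immunoreactivity with larger species, and leave out the percentage complexed.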